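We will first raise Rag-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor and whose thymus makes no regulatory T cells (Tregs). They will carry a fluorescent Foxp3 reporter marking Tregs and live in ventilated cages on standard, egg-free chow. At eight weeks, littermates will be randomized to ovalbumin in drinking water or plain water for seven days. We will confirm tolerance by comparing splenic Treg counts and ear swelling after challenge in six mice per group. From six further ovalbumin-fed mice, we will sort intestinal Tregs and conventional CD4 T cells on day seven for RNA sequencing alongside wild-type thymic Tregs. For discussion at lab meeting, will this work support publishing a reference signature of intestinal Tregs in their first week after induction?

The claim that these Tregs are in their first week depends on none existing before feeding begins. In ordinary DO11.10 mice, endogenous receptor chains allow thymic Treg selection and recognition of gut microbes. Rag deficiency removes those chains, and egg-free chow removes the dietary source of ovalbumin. Neither measure prevents the transgenic receptor itself from cross-reacting with something in the gut. That matters because the sequenced cells come from the intestine, while the only untreated Treg counts come from the spleen. A resident population could go unseen, and the reporter would not reveal its age.

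That much is only a possibility, and it takes experimental evidence, so far limited, to suggest that it happens. On ordinary chow, Tregs can make up a substantial share of their intestinal CD4 cells without any ovalbumin, even when the spleen holds very few. Food or microbial antigens are the suspected trigger. Laboratories do not all agree, so each colony has to be examined.

The design therefore cannot yet justify calling the signature first-week. Before sequencing, count reporter-positive cells in the intestines of several plain-water littermates. A negligible number would let the study proceed, whereas a sizeable one would call for dating the cells by transferring marked, naive Foxp3-negative T cells as feeding starts. I regard older Tregs as a serious risk here, though not a certainty.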